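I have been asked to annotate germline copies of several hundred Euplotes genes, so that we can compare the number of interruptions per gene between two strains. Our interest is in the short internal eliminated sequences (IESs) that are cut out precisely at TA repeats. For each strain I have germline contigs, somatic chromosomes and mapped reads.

Most people would count each gap that one TA-to-TA deletion explains. But two IESs a few retained bases apart align as one gap and fail that test, so I would score two as zero. Before counting, I will revisit the failures and reassemble sites that only reads support. Wherever the somatic junction has two close TAs, I will seek them and their spacer inside the germline segment. Both resulting pieces must be TA-bounded, reach my smallest trusted IES length, and give the exact somatic sequence when removed. Since this splitting is unvalidated, I will check spanning reads.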